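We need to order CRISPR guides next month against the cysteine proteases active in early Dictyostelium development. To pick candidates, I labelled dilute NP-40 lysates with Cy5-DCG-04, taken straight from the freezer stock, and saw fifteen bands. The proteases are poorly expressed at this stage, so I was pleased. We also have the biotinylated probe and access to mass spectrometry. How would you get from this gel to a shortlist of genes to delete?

The usual route is to pull down everything the probe labels and pursue the strongest hits, but that could have you deleting irrelevant genes. The standard probe is an ethyl ester, and when proteases are scarce in a detergent lysate, most of its bands can be nonspecific. A competitor reveals this background but leaves it covering faint targets.

Convert the probe to its free acid before choosing anything. Lysates may lack sufficient esterase activity to do so, and the carboxylate probably helps position the probe in the active site.

1. Combine 1 µl of 1 mM probe in DMSO with 8 µl of water and 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO.
2. Allow one hour in darkness at room temperature, then use it promptly, since prolonged exposure to base can damage the epoxide and dye.
3. Bring the lysate to pH 5.5 with 50 mM sodium acetate and add 2 mM DTT. Give half of it 10 µM E-64 for 30 minutes.
4. Add 0.5 µl of probe to each 50 µl reaction. The buffer absorbs the 0.1 mM NaOH carried over.
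5. After one hour at room temperature in darkness, heat in reducing SDS sample buffer, separate and scan.

Support for this treatment is qualitative and comes from malaria parasite extracts, so include untreated ester, with and without E-64, at equal loading on that gel. Look for competed bands to persist while the others fade. If they are weak, use a time course to find the best ratio of competed signal to background. If they vanish, check the probe by mass spectrometry for the expected 28 Da loss, bearing in mind that individual proteases may prefer the ester.

Once the acid works, hydrolyse the biotinylated ester likewise and perform pull-downs with and without E-64. Shortlist the proteases whose recovery E-64 reduces, and confirm each assignment by loss of its band after deletion.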